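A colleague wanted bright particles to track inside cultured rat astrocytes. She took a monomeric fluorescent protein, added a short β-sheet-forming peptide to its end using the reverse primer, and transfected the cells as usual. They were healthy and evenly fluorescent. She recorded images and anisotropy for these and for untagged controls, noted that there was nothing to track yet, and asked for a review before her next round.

Most people would transfect more DNA, but that leaves two design problems untouched. Tags such as Y15 can assemble weakly at the extreme C-terminus, so she should tag the N-terminus or follow the tag with HA. Trackable particles also seem to need self-associating cargo, so she should switch to a tetramer such as tetrameric Azami-Green.

Her existing anisotropy is informative, since a value well below control would suggest that the monomer formed invisible clusters. Neither design rule is broadly tested, so she should compare the layouts at matched expression in her astrocytes.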